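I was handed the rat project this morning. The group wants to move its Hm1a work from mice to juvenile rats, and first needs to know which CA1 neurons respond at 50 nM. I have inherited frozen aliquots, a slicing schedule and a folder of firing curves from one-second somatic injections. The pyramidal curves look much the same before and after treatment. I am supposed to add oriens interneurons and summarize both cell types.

I can't call those pyramidal cells unresponsive yet. Current delivered at the soma probably skips the dendritic amplification that synaptic input receives. I need synaptic drive poised at about 50% firing, where a few millivolts decide the outcome, and I must leave that drive unchanged when the drug arrives.

In mice, spike probability should rise in wild-type pyramidal cells as well as oriens interneurons, even with inhibition intact. Neither is a safe negative control in rats, though I'll have to establish the rat response myself against time-matched vehicle.

I'll cut angled parasagittal slices to preserve interneuron connections and record in whole-cell current clamp near −60 mV, with no blockers and at most 50 pA of holding current. Schaffer collateral stimulation will drive pyramidal cells directly and oriens cells through them. Alveus stimulation will let me bypass that relay.

For each cell, I'll find the intensity giving four to six spikes from ten shocks at 1 Hz. Then I'll apply Hm1a and repeat at exactly that intensity. The probability change is my main result.

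Only afterward will I retune to 50% and divide the new intensity by the original. A ratio below one means greater excitability. At matched probability I'll compare thresholds, read where dV/dt reaches 10 mV/ms. I'll also check threshold before and after with 10 ms somatic pulses at rheobase.

Ten trials will do for group comparisons. The standard error of a cell's change is sqrt[(p1(1−p1) + p2(1−p2))/n], for probabilities p1 before and p2 after and n independent trials each. That is about 0.22 with ten and 0.10 with fifty. To label individual cells, I'd collect fifty and require a change beyond both two standard errors and my vehicle range, although that rule is unvalidated.

Finally, I'll track fiber volley and field EPSP slope for altered input. Hm1a may act upstream or on NaV1.2 or NaV1.3, so I won't translate responses into NaV1.1 abundance.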